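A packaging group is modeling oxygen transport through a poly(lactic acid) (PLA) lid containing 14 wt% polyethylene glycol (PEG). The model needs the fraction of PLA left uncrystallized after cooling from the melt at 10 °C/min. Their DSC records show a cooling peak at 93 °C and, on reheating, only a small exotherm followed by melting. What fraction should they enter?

The required fraction is 1 − X, so we first derive the crystallinity X. Each crystal form contributes heat in proportion to its amount:

H(T) = XαΔhα(T) + Xα′Δhα′(T).

Here H is the excess specific heat over the liquid baseline, integrated from the melt, per gram of PLA actually present. With T in °C, Δhα = 45.7 + 0.74T − 0.0011T² J/g, and Δhα′ is 24.8 J/g smaller.

One equation cannot fix two unknowns, so each thermal step needs its own assignment. The low peak and the exotherm both suggest α′. However, PEG lets α grow below 100 °C, and the exotherm can come from minor α′ formed gradually during reheating.

For this composition, without cold crystallization, set Xα′ = 0 during cooling. Then X is the maximum of H/Δhα along the cooling curve. Enter 1 − X, and name the calibration.

Using Δhα′ would inflate X by about 30%, making a true amorphous fraction of 0.70 look like 0.61. Direct evidence for the assignment is narrow, so check a cooled lid by X-ray diffraction.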